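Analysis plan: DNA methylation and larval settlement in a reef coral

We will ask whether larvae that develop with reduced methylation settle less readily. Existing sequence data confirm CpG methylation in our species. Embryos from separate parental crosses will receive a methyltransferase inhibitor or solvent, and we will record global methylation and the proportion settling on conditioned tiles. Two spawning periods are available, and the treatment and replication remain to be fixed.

The first spawning will compare several inhibitors, including GSK-3484862 (5 µM) and zebularine (10–100 µM), against matched solvent. We cannot simply borrow a cytidine analog, since zebularine demethylates Owenia embryos slightly but poisons Nematostella embryos, in which GSK-3484862 is effective and well tolerated. We will quantify methylation by enzymatic methyl sequencing in at least three crosses and select the lowest reproducibly effective dose preserving gastrulation and body plan. For 80% power, the second spawning will use approximately 8(s/d)² + 2 crosses, where d is the measured loss, however modest, and s is the standard deviation of paired differences.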